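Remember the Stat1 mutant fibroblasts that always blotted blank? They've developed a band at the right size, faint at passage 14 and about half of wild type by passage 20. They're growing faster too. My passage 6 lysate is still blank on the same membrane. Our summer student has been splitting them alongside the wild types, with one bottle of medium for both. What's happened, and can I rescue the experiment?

Wild-type cells have most likely got into your mutants and are taking over, probably through the shared medium or a reused pipette. That fits the steadily rising band and changed growth far better than reversion does. You can rescue the experiment if you have early frozen stocks.

1. Genotype the current culture alongside early mutant and wild-type material. A wild-type allele appearing beside the mutant one supports mixing. STAT1 staining should also show separate positive and negative cells.

2. Thaw a vial from passage 6 or earlier, since the contamination began before you could see it at passage 14. Confirm its genotype, test for mycoplasma, and check that phospho-STAT1 is absent after 30 minutes with about 10 ng/mL interferon gamma. Then freeze a fresh bank.

3. If you have no vials, request or derive new cells. Single-cell cloning works for immortalised lines, provided you verify and use several clones.

4. Repeat experiments from passage 14 onwards, and treat passages 7 to 13 as suspect unless saved material genotypes clean.

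5. Discard the shared reagents and genotype the wild types too, because a blot would hide mutants among them.

From now on, give each line its own medium and trypsin, with one line in the hood at a time and mutants first. It's an easy slip, so walk the student through the new routine.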